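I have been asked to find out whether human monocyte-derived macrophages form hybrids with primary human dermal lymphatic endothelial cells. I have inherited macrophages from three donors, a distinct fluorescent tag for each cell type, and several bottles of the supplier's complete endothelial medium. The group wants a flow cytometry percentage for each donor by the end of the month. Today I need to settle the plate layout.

Most people would start with the supplier's medium and refresh it often. I am wary of that, because serum-rich conditions almost eliminate fusion in rodent co-cultures. I could end up with healthy monolayers and a false negative.

My main arm will therefore see serum only during overnight attachment, with the cells dense enough to touch. I will do three calcium- and magnesium-free DPBS washes, then move to low-glucose DMEM with 10 mg/mL BSA of a fatty-acid-free, low-endotoxin grade. It gets no serum or growth factors through day five.

This is not established for human cells, and complete endothelial medium is untested, so I will pilot it against both 10% FBS and the supplier's formulation. Each day I will harvest sister wells and calculate double-positives as a percentage of live, single, endothelial-tagged cells.

My primary cells may tolerate starvation badly, and engulfed remains would inflate that number. I need starved monocultures for viability, a sample mixed just before acquisition for background, and gelatin-coated slides to check for multiple intact nuclei within uniformly dual-labeled cytoplasm. Then I can compare donors.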